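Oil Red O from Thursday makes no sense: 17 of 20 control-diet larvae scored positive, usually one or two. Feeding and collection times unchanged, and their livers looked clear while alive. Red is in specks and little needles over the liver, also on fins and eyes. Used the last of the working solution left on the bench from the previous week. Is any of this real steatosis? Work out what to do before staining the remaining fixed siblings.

This is almost certainly dye precipitate from the old working solution. Diluted Oil Red O is only stable for a few hours, and needles on fins and eyes are typical of crystals. One or two larvae may have real steatosis underneath, as usual, but Thursday's run should not be scored, including any treated groups.

To confirm, focus through a few larvae at high magnification. Crystals are sharp and sit on the surface, whereas steatosis gives round droplets or an even red within the liver. Any dregs in the bottle will probably show the same needles on a slide.

Keep the siblings in PBS at 4 °C while you test fresh stain. For the isopropanol method, mix three parts 0.5% stock with two parts water, stand for 10 minutes, pass through a 0.2 micrometre filter and use within two hours. Draw from the top of the stock to avoid sediment, and check a drop of the filtrate under the microscope. If you normally use propylene glycol, stay with it and use freshly filtered stain so that results remain comparable.

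Pilot three or four controls alongside known fatty larvae, or spare embryos whose yolk will confirm that the dye works. Use your usual timings, typically 30 minutes in 60% isopropanol, one to two hours in stain and two brief rinses in 60% isopropanol before PBS. Keep tubes capped and don't skip the rinses, since both evaporation and going straight into buffer precipitate the dye.

If fins and eyes are clean and the positives stain, process the remaining groups together and score them blind. If crystals persist, replace the stock. If clean controls still show droplets inside the liver, confirm on cryosections and check the food batch, because mild steatosis can be invisible in life.

A brief 60% isopropanol rinse may clean Thursday's larvae enough for a look, but it also removes real signal, so take your numbers from the siblings.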